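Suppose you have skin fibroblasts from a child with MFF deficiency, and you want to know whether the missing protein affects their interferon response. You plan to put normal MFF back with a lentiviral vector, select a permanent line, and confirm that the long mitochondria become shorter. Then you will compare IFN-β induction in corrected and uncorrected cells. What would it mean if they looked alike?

The word to notice there is "permanent." In Mff knockout mouse fibroblasts, stably restored wild-type Mff can be present yet fail to restore cytokines, because it is heavily phosphorylated at an AMPK site, S146 in isoform 8. The same protein works when expressed transiently. And shorter mitochondria won't reassure us, since the phosphomimetic S146D drives fission without rescuing cytokines.

We don't know that human cells or lentiviral vectors behave this way, so we check. Transfect corrected, empty-vector and healthy donor cells with low-molecular-weight poly(I:C), starting from the mouse conditions of 1 µg/mL and eight hours. Measure IFN-β mRNA against unstimulated wells. Don't wait until tomorrow, when the normal response may have faded.

If correction lifts induction toward the donor's, keep your line. If both patient cultures stay low, you haven't shown that MFF is dispensable. Blot for phosphorylated and total MFF, and try transient wild-type MFF or the human counterpart of S146A, which rescues mouse cells even when stable. For this child's cells, we run that eight-hour test before calling any line corrected.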